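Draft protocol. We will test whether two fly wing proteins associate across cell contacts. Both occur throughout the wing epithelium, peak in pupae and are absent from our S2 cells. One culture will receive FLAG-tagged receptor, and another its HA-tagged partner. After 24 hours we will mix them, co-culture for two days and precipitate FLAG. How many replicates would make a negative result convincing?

Comments. The draft separates two things that naturally sit together. Such simplification tends to weaken binding, because surrounding parts can add contacts or hold the participants in position. Thus a sugar that helps one variant of antitrypsin bind elastase stops helping once the sugar chain's tips are trimmed away, probably because it works by positioning them.

Your receptor cells lack the partner that shares their membrane in the wing. If the receptor needs it in order to engage a neighbour, every replicate will give the same false negative. That is only a suspicion for this pair, but repetition cannot test it. Giving the receptor cells their own partner can.

1. Make a Myc-tagged partner, sparing its cytoplasmic binding motifs.
2. Alongside the drafted mix, combine receptor-plus-Myc-partner cells with HA-partner cells, keeping receptor and HA levels comparable.
3. Include controls omitting receptor or HA-partner, and one combining separately prepared lysates.
4. Blot for HA, since only that version must come from a neighbour, and divide by recovered receptor.
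5. Replicate this whole set. If both mixes stay at background, report association as undetected under these conditions.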